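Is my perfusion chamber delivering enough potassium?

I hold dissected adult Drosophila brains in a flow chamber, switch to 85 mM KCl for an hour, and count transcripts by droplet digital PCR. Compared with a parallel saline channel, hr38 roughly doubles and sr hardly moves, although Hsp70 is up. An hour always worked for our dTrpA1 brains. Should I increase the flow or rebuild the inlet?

Before changing the hardware, keep the KCl flowing for 90 minutes and lyse straight away. Your schedule came from thermogenetic firing, and fly brains take longer to build up the same transcripts in potassium. Faint activity markers alongside heat-shock RNA are what you would expect after an hour, even with good delivery. Counting droplets cannot recover RNA that has yet to accumulate. The reason for the delay is unknown, as the depolarization itself is prompt.

Make sure the added KCl replaces an equal concentration of NaCl. Run your saline channel for the full 90 minutes too, and lyse some brains directly after dissection so that you can see what time in the chamber does by itself.

The best endpoint has not been mapped closely and might be later. If you can spare the tissue, collect at 60, 90 and 120 minutes. Adopt the first time at which hr38 stands well clear of saline and stress transcripts no longer dominate. If the markers stay flat throughout, then investigate the inlet.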